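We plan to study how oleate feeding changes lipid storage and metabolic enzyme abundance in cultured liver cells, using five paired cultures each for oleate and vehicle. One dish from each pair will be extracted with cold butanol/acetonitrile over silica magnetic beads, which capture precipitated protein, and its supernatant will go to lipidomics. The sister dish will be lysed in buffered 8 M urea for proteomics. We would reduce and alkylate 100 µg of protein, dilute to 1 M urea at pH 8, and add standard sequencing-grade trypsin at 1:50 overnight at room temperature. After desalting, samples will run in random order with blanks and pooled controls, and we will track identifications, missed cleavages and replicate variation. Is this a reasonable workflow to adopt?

The main question is whether any step could fail outright or treat oleate and vehicle samples differently enough to imitate regulation.

Digestion is the first candidate. If 100 µg of protein starts in 50 µL of lysis buffer, dilution to 1 M urea gives 400 µL containing 2 µg of trypsin. That is about 0.2 µM enzyme with substrate at 0.25 mg/mL, an ordinary working range. Trypsin tolerates 1 M urea well. Room temperature perhaps halves or thirds the rate relative to 37 degrees, but sixteen hours leaves ample time, and missed cleavages are already being tracked. Carbamylation competes only weakly, since cyanate forms slowly in cool, dilute urea.

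Extra fat in the oleate lysates is the second. Even tens of micrograms of triglyceride per digest would be unlikely to obstruct proteolysis after denaturation in 8 M urea, and most neutral lipid should be left behind during desalting. Some very hydrophobic proteins may be recovered poorly, but that limits coverage more than it undermines a comparison of metabolic enzymes. Equal protein loading is also sensible, since stored lipid adds mass without adding protein.

The lipid extraction could lose material on the beads or miss storage lipids. However, butanol-rich solvent dissolves triglycerides well, and bare silica has little hold on them in such a polar mixture. Protein recovery from the beads is irrelevant because the proteome comes from another dish.

Using sister dishes does add variation between the two measurements. Digesting the captured protein would save dishes and tighten sample-level correlations, but the question concerns treatment effects, which matched cultures answer directly. With five replicates and about 15 percent variation, the standard error of a difference is near 10 percent. Changes approaching twofold should be clear, whereas subtle ones may not survive correction for multiple testing. Randomisation, blanks and pooled controls already address drift and carryover.

None of these possibilities justifies an extra step. The workflow is reasonable, with high confidence, and should be adopted as described.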